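A microbiologist naturally assumes that if protease removes an engineered protein from whole bacteria, and an anchored control survives, the protein was outside. But difficult constructs can make cells leaky, so internal protein is digested too. The control, possibly being harder to reach, gives no warning.

A biochemist purifying formate hydrogenlyase under hydrogen gets similar false comfort. Hydrogenase activity is excellent, yet one loosely attached subunit has nearly gone, possibly because hydrogen weakens its contact. In both cases, something that withstands the procedure is trusted to speak for something that doesn't.

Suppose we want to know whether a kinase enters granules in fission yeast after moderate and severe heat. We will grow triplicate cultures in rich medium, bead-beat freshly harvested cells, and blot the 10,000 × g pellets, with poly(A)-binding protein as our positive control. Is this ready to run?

Not quite. Our marker, like the anchored protein or the hydrogenase activity, reports only its own survival. The kinase could be the loose subunit, and losing it would make recruitment seem exclusive to severe heat.

In budding yeast, a protein in mild-heat foci can miss the native pellet while Pab1 still sediments, probably because its association is labile. Crosslinking can recover it, though evidence is thin. In fission yeast this is a suspicion, so test it. Split every culture, including unstressed ones, when heating ends. Process half natively. Give half 1% formaldehyde for an hour on ice, then 0.1 M glycine, before lysis. Count foci alongside. A labile association should show foci, and enrichment over its unstressed control only after fixation, while a cytosolic enzyme stays soluble.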